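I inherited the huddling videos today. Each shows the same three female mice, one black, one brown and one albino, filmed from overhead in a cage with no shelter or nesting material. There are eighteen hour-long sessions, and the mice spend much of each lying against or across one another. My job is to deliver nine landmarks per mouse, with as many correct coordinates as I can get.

Most people would open a multi-animal DeepLabCut project and label more whenever gaps appeared. But that pipeline must group points into mice and follow them through time. In a huddle it drops points and exchanges identities, and more labels do little for it.

These coats are distinct, so I can put identity in the part names and use single-animal mode, which predicts every part. I'll set `multianimal=False`, define 27 parts (`black_neck`, `brown_neck`, `albino_neck` and so forth), and keep each skeleton separate. I'll label all three mice per frame, favoring huddles, in rounds of roughly 200 frames until held-out accuracy stops climbing.

The advantage isn't widely tested, so I'll check both modes on reserved scenes of huddled and scattered mice. My deciding score is correct points over all hand-labeled points, where correct means right mouse, right landmark and within my distance tolerance. Scoring only returned points would forgive gaps.

Forced predictions can land badly. I'll count location, landmark and identity errors separately, flag jumps and stretched bodies, and discard intervals with a mouse missing.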